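To make hydrogen with light, chemists can supply clusters of a charged dye with electrons from ascorbate. Concentrated ascorbate, though, can dissolve the clusters and stop production, probably by replacing the ions that bind them. A reagent in overwhelming excess may do more than its assigned job.

Exercise.

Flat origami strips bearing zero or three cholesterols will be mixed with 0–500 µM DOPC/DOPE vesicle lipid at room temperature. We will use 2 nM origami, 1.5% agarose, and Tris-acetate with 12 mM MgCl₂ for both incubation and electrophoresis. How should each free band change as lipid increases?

Solution. Magnesium matches ascorbate as the helper in excess, but its side effect is to join things together. It can bridge DNA to lipid headgroups, so both bands may fade, and the three-cholesterol curve would overstate anchoring. Results vary by laboratory, so check the zero-cholesterol lanes.

An added salt can rescue the dye, but NaCl added here disperses in the wells. Instead, exclude magnesium from origami, vesicles, gel and running buffer. Exchange the strips by five filter washes into 50 mM HEPES, 500 mM NaCl, pH 7.6, and verify by microscopy that they stay folded. Make vesicles in this buffer, and run a chilled, magnesium-free 0.5× TAE gel. Accept the measurement if only the cholesterol-bearing strips shift.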